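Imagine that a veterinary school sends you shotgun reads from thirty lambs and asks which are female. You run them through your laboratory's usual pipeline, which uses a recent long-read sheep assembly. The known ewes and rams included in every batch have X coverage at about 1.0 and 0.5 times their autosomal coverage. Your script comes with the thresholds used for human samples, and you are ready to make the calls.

Look at where those known animals sit: right where theory puts them. With sheep, that is worth noticing, because on Oar_v4.0 ewes drop to roughly three quarters, miss the human threshold, and need cutoffs drawn from the observed clusters. Your controls tell you that this pipeline has no such shift.

So run the script as it stands. Average each lamb's length-corrected X-to-autosome ratios, and take 1.96 standard errors on either side. Call it female if the whole interval exceeds 0.80, male if it falls below 0.60, and otherwise leave it undetermined.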